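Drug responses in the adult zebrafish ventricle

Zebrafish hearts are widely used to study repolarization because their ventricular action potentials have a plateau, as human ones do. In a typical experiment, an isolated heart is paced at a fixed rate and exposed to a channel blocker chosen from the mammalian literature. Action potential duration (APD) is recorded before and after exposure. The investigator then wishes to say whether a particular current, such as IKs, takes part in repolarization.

A drug can prolong the action potential while barely touching the channel named on its label. JNJ303 needs more than 100 µM to inhibit zebrafish Kv7.1/KCNE1 by half, yet 10 µM lengthens APD80 by around a sixth, probably off-target. Chromanol 293B does block the channel and may prolong APD80 less. The timing of a delay and its dependence on IKr are thus more informative than its size.

First, obtain APD25, APD50, APD80 and APD90 from averages of about ten beats, before treatment and after 10, 20 and 30 minutes. Follow control hearts on the same schedule to account for drift.

Second, subtract APD25 from APD80 in every heart. This key measure approximates phase 3. Expect IKs block to add a few tens of milliseconds and IKr block several times more. JNJ303 adds nothing detectable because its delay comes earlier.

Third, divide APD25 by APD80. Block of either current should lower the ratio as the waveform becomes more triangular, so shape cannot distinguish them.

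Fourth, remove IKr with 10 µM E4031 for 30 minutes. Once the baseline is stable, add the test drug without withdrawing E4031. This is the other key check, because an IKs effect should grow. Chromanol's roughly doubles, while JNJ303's stays similar.

Fifth, voltage clamp oocytes expressing zebrafish Kv7.1, both alone and with zebrafish KCNE1, which native channels may largely lack. Verify activators as well as blockers.

Assign the effect to IKs when waveform, reserve and potency agree. With JNJ303 APD80 values alone, state that the prolongation cannot be assigned, and avoid even "consistent with IKs." Its real target is unknown.

These guides come from few hearts at 1 Hz and 28 °C, and small late effects could escape detection. Recheck them before working with embryos, other species or adrenergic stimulation.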